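To judge an antiviral drug, researchers can measure how much of a culture glows with a reporter virus. If the virus fuses and kills cells, however, the dying ones stop glowing. Untreated cultures then seem less infected than they are, which can mask the drug's benefit.

Brain immune cells called microglia are usually selected by the surface marker CD11b. After developmental loss of Arp2/3, an actin regulator, some carry little CD11b, and selection can exclude the most changed cells. The reason is unknown, so these cases share a pattern: being strongly affected makes a cell harder to find.

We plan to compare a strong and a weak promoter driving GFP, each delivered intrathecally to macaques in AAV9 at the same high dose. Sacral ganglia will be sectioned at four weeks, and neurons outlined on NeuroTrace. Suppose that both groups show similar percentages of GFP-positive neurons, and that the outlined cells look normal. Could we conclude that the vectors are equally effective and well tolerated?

Both conclusions rest on cells that kept a marker.

- **The identifying signal** is viral fluorescence, CD11b or, here, NeuroTrace.
- **The overlooked cells** are dying cells, altered microglia or, possibly, the highest-expressing neurons.
- **The false reading** is little infection, little change or, here, a harmless tie.

The strong promoter could thus reach more neurons and injure more, with neither showing in the result.

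This needs checking in macaques, because in mice high-dose intrathecal AAV9-GFP produces some intensely green, NeuroTrace-negative neurons, along with satellite cell nodules where neurons used to be. Unlike the virus in culture, the vector leaves a bright reporter by which to find missed cells. Search that channel in both groups, and add unoutlined, nucleated positives of neuronal shape to the numerator and denominator. Grade adjacent hematoxylin and eosin sections blind, from no lesions, through increased mononuclear cells, to nodules. If nodules are present, the percentages describe survivors only, and measuring the loss requires stereology.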